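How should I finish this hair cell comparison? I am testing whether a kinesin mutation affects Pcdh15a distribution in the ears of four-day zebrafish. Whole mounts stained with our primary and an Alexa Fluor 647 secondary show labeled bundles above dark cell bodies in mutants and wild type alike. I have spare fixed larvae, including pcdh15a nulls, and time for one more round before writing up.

First make the wild-type cell-body pool visible, using tyramide amplification. Until you can see it, you cannot tell whether mutants have lost it, and bundles may stain well even when delivery is poor.

After the primary, wash thoroughly, postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock. Leave the larvae in 1:250 biotinylated secondary overnight at 4°C and wash again. Let avidin and biotinylated peroxidase, each 1:100 in azide-free block, combine for 20 minutes, then apply for 25. Give at least four 5-minute washes, develop in 1:50 fluorescent tyramide in prewarmed amplification buffer, and stop in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.

Try development times around 20 minutes on wild type, choosing one that lifts cell bodies above background short of a plateau. Use it for every genotype. Your nulls and a no-primary sample will show whether the signal is specific.

Report cell-body differences qualitatively and judge bundles from the Alexa stain. Evidence for this approach is narrow, so compare both stains for your target.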